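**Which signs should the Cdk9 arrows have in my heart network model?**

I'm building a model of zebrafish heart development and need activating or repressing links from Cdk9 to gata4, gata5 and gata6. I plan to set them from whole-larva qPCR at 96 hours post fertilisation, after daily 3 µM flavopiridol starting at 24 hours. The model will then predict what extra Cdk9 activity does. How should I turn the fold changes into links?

Those fold changes would give you three repressing arrows that the experiment cannot justify, and every prediction would inherit them. All three genes end up elevated, but gata4 is reduced first, while gata5 and gata6 match controls after a day. By your harvest, polymerase II Ser2 phosphorylation has also regained its normal level.

Measure the transcripts and phospho-Ser2 a few hours after the first dose and again at 96 hours, each against vehicle larvae of that age. Check that your reference RNA is unaffected. Don't economise by relying on a blot at one day: in colon cancer cells on other CDK inhibitors, MCL1 has rebounded by then with phosphorylation still low.

I'd try assigning signs from the first RNA sample in which inhibition is confirmed. A decrease suggests activation and an increase suggests repression, though neither implies direct control. Since flavopiridol isn't specific, test each link by Cdk9 knockdown and measure the depletion.

List late-only changes as responses to long exposure, and build the model from the early links that pass the genetic test.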